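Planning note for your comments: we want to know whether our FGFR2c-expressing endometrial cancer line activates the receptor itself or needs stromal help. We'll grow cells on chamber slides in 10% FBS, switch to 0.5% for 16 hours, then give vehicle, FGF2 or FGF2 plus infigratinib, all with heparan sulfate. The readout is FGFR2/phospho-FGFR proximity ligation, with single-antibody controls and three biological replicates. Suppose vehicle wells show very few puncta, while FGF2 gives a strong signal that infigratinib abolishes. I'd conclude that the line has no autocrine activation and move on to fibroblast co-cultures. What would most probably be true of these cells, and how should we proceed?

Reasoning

A strong FGF2 response that infigratinib abolishes tells me the receptor works and the assay detects its kinase activity. That makes failed antibodies an unlikely explanation for the quiet vehicle wells, and added heparan sulfate removes a missing cofactor as a concern. Strong ligand-independent activation also looks unlikely.

But would an autocrine loop still be visible after this preparation? The cells have spent 16 hours in 0.5% serum, a treatment chosen precisely to lower basal signaling. Production of FGFs can itself depend on serum and growth state, so starvation could switch off the ligand supply while leaving the receptor fully responsive. Results on this differ between labs, and some FGF loops in other cell types persist without serum. If treatments arrive in fresh medium, accumulated soluble ligand is lost as well. A line that stimulates itself during normal growth would then give exactly these results, as would a line that needs stroma. No arm of the experiment separates them.

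The isoform matters too. FGFR2c responds to ligands such as FGF2 and FGF9, which carcinoma cells can make themselves, so a loop is quite plausible. A positive co-culture would not settle this, since fibroblasts could add ligand to a receptor that was already being used.

I am confident only that these cells are ligand responsive and have little activation when starved. I lean, with moderate confidence, toward their having autocrine activity in growth conditions that this protocol suppresses. Before co-cultures, I would repeat the proximity ligation on cells left in their own conditioned 10% FBS medium, with and without infigratinib. Because serum could itself supply some ligand, I would include knockdown of the main FGFR2c ligand the line expresses. Puncta that fall with both treatments would support an autocrine loop, while wells that stay quiet would justify moving to fibroblasts.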